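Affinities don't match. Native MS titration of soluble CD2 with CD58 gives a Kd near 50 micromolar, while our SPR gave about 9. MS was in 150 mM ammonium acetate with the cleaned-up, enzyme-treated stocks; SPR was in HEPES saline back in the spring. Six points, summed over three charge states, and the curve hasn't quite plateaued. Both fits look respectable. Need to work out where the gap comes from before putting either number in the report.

The first suspect is the enzyme-treated protein, assuming SPR used untreated stocks. Human CD2 depends on its Asn65 glycan for stability, so PNGase F can leave much of it inactive and inflate the apparent Kd. About 9 µM fits published values.

1. Run treated and untreated stocks side by side by SPR in HEPES saline, at the same temperature. Weaker binding or lower capacity after treatment implicates the preparation, while both weakening suggests ageing or concentration errors. Remake with sialidase alone, or Endo H for high-mannose material, and check by size exclusion. Repeat the SPR comparison on the new batch, since even mild trimming can change the binding of a well-folded protein.
2. If treated and untreated stocks agree, repeat in 150 mM ammonium acetate at matched pH. The interface is highly charged, so buffer could contribute.
3. If that agrees too, suspect complex dissociation or unequal response in MS. Lower the activation at one titration point, and if the bound fraction rises, repeat the series with gentler settings.
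4. Refit with ligand depletion and all charge states included. Without a plateau, Kd trades off against maximum response, so fit with that both fixed and free. Add higher concentrations only with a nonbinding control for nonspecific association.

For now, report the SPR value with its conditions, and label 50 µM an apparent Kd for treated protein. If the gap survives these checks, ITC can arbitrate, provided you have milligrams to spare.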